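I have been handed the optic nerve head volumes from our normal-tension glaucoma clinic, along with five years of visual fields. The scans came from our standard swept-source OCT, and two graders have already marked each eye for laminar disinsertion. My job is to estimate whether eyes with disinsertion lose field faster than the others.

The mixed model is easy, but it depends on those labels. The graders marked darkness beside the sclera. Scleral collagen is birefringent, and conventional OCT sees only light matching its reference polarization, so an intact insertion can look dark too. Both graders would agree on it, since it can recur in neighboring slices and en face.

First I need to know whether our scanner records two orthogonal polarization channels. Being swept-source doesn't guarantee that. If it doesn't, I'll request dense rescans of the flagged eyes on one that does. With reference powers balanced, I'll find each gap in |E1 + E2|², where E1 and E2 are the complex channel signals, then inspect that same slice in |E1|² + |E2|² and confirm en face. Gaps that fill lose their label. Unshadowed gaps that remain keep it.

If rescanning is impossible, my predictor becomes "suspected disinsertion, birefringence artifact not excluded," with the device named and central holes counted apart. I expect most labels to hold, but there is no dependable error rate to apply. I'll refit with some marginal gaps relabeled intact and see whether the slope difference survives.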